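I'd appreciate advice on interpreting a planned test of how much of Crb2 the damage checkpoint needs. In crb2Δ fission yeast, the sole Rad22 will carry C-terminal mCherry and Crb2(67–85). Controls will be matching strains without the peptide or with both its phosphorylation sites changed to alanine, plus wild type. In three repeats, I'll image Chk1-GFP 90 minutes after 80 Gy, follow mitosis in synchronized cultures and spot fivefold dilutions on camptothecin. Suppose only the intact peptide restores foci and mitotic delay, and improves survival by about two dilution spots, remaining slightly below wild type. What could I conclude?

Because your fusion is the cell's only Rad22, the first thing to consider is whether the additions compromise recombination, which matters greatly for surviving camptothecin. To create a false rescue, though, the intact peptide fusion would have to repair much better than both the peptide-free and alanine versions, enough to give roughly 25-fold better survival. All three carry mCherry, and two differ at only two residues, so that is unlikely. A shared defect would lower all three together. It might contribute to the small gap from wild type, but survival that close to wild type argues against serious impairment.

A related possibility is that slow repair prolongs arrest and resembles a restored checkpoint. However, persistent damage needs a working signaling pathway to delay mitosis, and crb2Δ cells lack that route to Chk1. A repair defect would also tend to worsen survival. Recovering Chk1 foci, delay and resistance together, all dependent on the two phosphorylation sites, is much better explained by restored signaling.

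You could conclude that Crb2(67–85), when brought to damage sites by Rad22, is sufficient to recruit Chk1 and restore substantial checkpoint function without the rest of Crb2. The alanine result shows that this requires at least one of the two sites, consistent with phosphorylation-dependent docking of Chk1. It suggests that the main checkpoint job of the remaining protein is to position this segment and enable its phosphorylation, a job your fusion bypasses. Keep the tethering in your claim, since you have not tested free peptide. I would leave the slight survival shortfall unassigned, as it could reflect other Crb2 functions, different recruitment timing or a mild cost of the tags.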